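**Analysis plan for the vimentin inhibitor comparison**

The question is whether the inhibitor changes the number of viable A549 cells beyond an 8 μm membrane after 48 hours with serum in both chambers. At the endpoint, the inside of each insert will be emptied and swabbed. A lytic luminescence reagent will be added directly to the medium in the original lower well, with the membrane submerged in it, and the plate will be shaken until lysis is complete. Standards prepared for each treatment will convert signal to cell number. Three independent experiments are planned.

**Suitability of the outcome.** During long assays with serum on both sides, human carcinoma cells cross the membrane and fall into the lower well. This undermines a readout confined to the underside, which can stay flat while a treatment raises the number on the floor. In the present protocol, lysis takes place in the original lower well with its medium retained. Cells on the underside, on the floor and in suspension all contribute to one signal, so a cell is included wherever it ends up and whatever brought it there. The standard analysis applies.

**Calculation.** We will subtract the cell-free blank from each reading and convert the remainder to viable cell number with the matching standard curve. Replicate wells will be averaged within each experiment, and the independent experiment will be the unit of analysis.

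**Reporting.** We will compare log cell numbers for inhibitor and vehicle, paired by experiment. The result will be reported as the ratio of viable cells beyond the membrane, with its 95% confidence interval.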